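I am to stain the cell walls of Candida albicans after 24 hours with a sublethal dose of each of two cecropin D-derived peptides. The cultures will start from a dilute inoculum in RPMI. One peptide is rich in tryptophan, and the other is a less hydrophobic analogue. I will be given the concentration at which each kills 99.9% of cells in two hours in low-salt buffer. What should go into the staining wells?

My instinct is to multiply both numbers to allow for salt, but these two don't share a multiplier. In dilute RPMI cultures, the tryptophan-rich peptide already inhibits by 90% at its buffer killing concentration, while the analogue needs about 30 times its own. Any increase would overshoot the first, and I would be staining badly damaged cells.

So I need two curves, made in RPMI with my staining inoculum and the full 24 hours. I'll run twofold dilutions across 0.4–100 μM beside an untreated control, making sure each series goes below its buffer value as well as above. XTT reduction will show where metabolic activity falls by 90%, and I'll try doses beneath that point first.

Next comes Sytox Orange, because I want a partial effect with most membranes intact. That window can be narrower than one doubling, so if nothing qualifies I'll use finer steps. Excluding dye doesn't prove survival, and I mean to call these cells alive, so I'll count colonies too.

Each peptide gets the dose its own curve supports, even one below its buffer value.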